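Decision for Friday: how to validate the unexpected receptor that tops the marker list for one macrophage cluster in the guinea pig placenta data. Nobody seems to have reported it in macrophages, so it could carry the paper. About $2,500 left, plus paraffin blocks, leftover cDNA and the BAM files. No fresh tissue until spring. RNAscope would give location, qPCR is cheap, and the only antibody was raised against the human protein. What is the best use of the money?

Spend nothing until you've checked the gene's identity and the BAMs, then put the money into RNAscope if the signal holds. An unreported top marker in guinea pig could easily be an annotation artefact.

Before Friday, I'd do three things:

- Confirm the gene's identity by reciprocal BLAST of its encoded protein and by synteny, checking that length and domains fit the receptor. It could be a mislabelled paralogue or even an unrelated macrophage gene, especially if a usual marker is oddly missing. Primers and probes designed from that sequence would give a convincing signal even if the name were wrong.
- View that cluster's reads in IGV. They should map uniquely to the receptor's exons or 3′ end. Beware of pileups on repeats, genomic A-rich stretches or the unannotated UTR of a neighbouring macrophage gene.
- Check that it appears across animals, without trophoblast transcripts suggesting doublets, ambient RNA or engulfed material.

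If it passes, spend about $150 on intron-spanning RT-PCR and Sanger sequencing. That confirms the transcript, though pooled cDNA can't identify the cell making it.

Put roughly $2,000 towards duplex RNAscope with a macrophage marker from your cluster, on three placentas. Get a core facility's quote now, since custom probes plus a full kit could exceed your budget. Test the blocks with guinea pig PPIB and dapB controls, and favour chromogenic detection because placenta autofluoresces. If duplex costs too much, combine one probe with IBA1 staining.

I'd skip the human antibody unless its epitope is well conserved and you have positive control tissue. If the identity or reads fail inspection, save the money for spring.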